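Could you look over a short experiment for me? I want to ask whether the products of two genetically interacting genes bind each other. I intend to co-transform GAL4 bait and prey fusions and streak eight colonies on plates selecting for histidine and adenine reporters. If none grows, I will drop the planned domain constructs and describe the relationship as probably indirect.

Eight failures would be too little to support that description. Certain proteins that really bind turn on both reporters in just one colony in ten or twenty. At one in twenty, eight colonies all fail about two thirds of the time, and you need 59 for a 95% chance of seeing a single responder. It is equally open whether such pairs bind feebly, need an uncommon conformation, or pass selection only in colonies with plenty of plasmid or fusion protein.

Since yours might be such a pair, give about 100 colonies a patch each. Do the same for the bait with empty prey vector and the prey with empty bait vector. Use Fisher's exact test to ask whether the pair exceeds each control, and extend the count if it is only slightly ahead.

Should a real minority appear, repeat the transformation, seek confirmation with bacterially expressed proteins in a pull-down, and start by trying 50–100 scored colonies per domain construct. Should none of the 100 respond, write "not detected, responding fraction below about 3% at 95% confidence", and leave "indirect" out.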